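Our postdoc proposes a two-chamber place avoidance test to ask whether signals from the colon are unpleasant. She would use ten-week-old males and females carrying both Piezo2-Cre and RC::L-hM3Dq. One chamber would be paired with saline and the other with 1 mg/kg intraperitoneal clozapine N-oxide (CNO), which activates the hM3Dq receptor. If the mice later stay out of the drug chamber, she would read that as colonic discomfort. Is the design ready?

It is not, because the first drug pairing would be lethal to females. Young adult males of this cross tolerate 1–3 mg/kg, but females die. Above about 0.01 mg/kg they breathe with difficulty for hours, which could itself cause avoidance.

She should switch to mice carrying only Piezo2-Cre. She should mix 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry with 20 µL of saline and inject four sites along 1 cm of colonic muscle, 3 cm from the anus. After two months, she can give 2 mg/kg CNO while watching breathing. Postmortem, mCherry should be present in T13–L2 and L6 dorsal root ganglia and absent from L4.

"How much can I count on that," she asks, "and what if the females show nothing?"

It avoids labored breathing in females, but it detectably raises colonic pressure responses only in males, and avoidance is a readout she must validate herself. Illuminating channelrhodopsin in Piezo2 cells of the thoracolumbar ganglia doesn't detectably sensitize females either. She should record pressure too, with males as positive controls. If females show nothing, she should verify their expression, test the sex-by-treatment interaction, and report no detectable effect.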